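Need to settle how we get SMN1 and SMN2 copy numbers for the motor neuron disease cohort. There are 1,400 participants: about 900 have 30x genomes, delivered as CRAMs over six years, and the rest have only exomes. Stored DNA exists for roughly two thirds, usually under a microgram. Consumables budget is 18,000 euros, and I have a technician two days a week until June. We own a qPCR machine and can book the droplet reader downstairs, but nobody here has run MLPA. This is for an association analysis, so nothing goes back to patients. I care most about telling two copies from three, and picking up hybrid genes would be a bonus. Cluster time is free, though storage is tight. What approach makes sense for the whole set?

I'd run SMNCopyNumberCaller on the 900 genomes and use droplet digital PCR for exome-only participants with DNA, probably about 330. Droplets separate two copies from three more reliably than qPCR, without your having to establish MLPA.

- Run the caller on the CRAMs in place, with their original references. It needs normalisation regions across the genome, so don't extract only SMN. Its per-site copy numbers can also flag candidate hybrids.
- Use exon 7 assays for SMN1 and SMN2, each duplexed with RPP30, at roughly 20 to 40 ng per well. Digest as the assay recommends to separate tandem copies, and repeat values more than about 0.25 from an integer.
- Start with 60 genome samples enriched for three-copy calls to check agreement, then carry known controls on every plate. Spread the 60 across the alignment pipelines in the CRAM headers, since changes over six years could affect where SMN reads land. If one group disagrees, try remapping all reads from a few of its genomes with a pipeline that agrees. Expect around ten plates including repeats, which should fit your budget and technician time, but get a quote first.
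- For the roughly 170 remaining, estimate copy number from exome depth and the c.840 C/T ratio, normalised within capture kit and batch. Test this against your droplet results, and keep these calls for a sensitivity analysis unless agreement is excellent.

Mix cases and controls across plates, and adjust for method, sequencing batch and ancestry. If hybrids become important, outsource MLPA on the candidates with the leftover money.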